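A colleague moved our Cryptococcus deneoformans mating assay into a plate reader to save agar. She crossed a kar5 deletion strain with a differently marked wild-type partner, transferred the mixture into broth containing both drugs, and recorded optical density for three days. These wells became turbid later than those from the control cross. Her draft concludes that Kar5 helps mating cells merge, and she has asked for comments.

Turbidity under double selection depends on both how many cells fused and how well the products grew. This species often fuses its nuclei early, so one kar5 parent can reduce recovery three- to fourfold with cell fusion intact, even though dikaryons can form.

Before keeping her conclusion, she should label one parent fluorescently and score about 100 tube-joined pairs per cross at 24 hours for shared signal. She should then divide the mutant fraction by the control fraction. A low ratio supports her claim, whereas a ratio near one suggests poor outgrowth after fusion.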